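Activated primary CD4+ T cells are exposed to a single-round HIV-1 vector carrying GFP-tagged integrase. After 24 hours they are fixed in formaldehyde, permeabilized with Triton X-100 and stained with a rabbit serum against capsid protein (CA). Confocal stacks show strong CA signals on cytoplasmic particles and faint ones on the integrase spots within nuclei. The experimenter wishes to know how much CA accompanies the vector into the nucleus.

These images cannot answer the question. The host protein CPSF6 coats nuclear capsids and blocks antibodies, even polyclonal ones, so retained CA looks lost. Cytoplasmic particles need no unmasking and offer no check on this.

In primary CD4+ T cells and SupT1, efficient staining requires both displacement of CPSF6 with PF74 and extraction with methanol. Either alone suffices in HeLa-derived cells. The difference is unexplained, and other cell types, including macrophages, need their own validation.

1. At 22 hours, give live cells 15 µM PF74 or DMSO for 2 hours at 37°C.
2. Attach them to coated glass with the drug present, fix in 4% formaldehyde for 15 minutes, and wash.
3. Extract in ice-cold methanol for 10 minutes. Do not assume Triton can substitute.
4. Wash in PBS, block and stain.
5. Segment spots in three dimensions on the integrase channel, keeping those without CA signal.
6. Divide each spot's mean CA intensity by the average for glass-bound virions in the identically stained DMSO sample.

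Pilot the procedure with neither treatment, each alone, and both. Confirm that GFP survives methanol and that PF74 clears CPSF6 from nuclear spots without changing extranuclear CA intensity. CPSF6 loss alone does not prove that CA is accessible. Compare spots per nucleus with the DMSO control, because laboratories disagree on whether PF74 makes them disappear.

Expect about 0.5 at the nuclear envelope, since only half of a virion's CA forms its capsid. Nuclear values may exceed 1 because capsids often share a spot. Establishing CA per capsid or capsid integrity requires higher-resolution imaging.

PF74 can itself open capsids, expose viral DNA and move complexes out of nuclear speckles. Test shorter pulses and adopt the shortest that works. Measure location, integrity, DNA exposure and native CPSF6 association in samples without the drug.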